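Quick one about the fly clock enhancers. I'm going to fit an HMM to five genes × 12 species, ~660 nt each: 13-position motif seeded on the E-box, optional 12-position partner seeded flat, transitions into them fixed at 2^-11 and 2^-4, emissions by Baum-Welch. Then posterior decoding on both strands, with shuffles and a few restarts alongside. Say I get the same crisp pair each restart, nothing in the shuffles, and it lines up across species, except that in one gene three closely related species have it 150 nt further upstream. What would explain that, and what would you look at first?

Let's start with whether we believe the pair, since our fixed transitions could be shaping what the model learns. An entry probability of 2^-11 charges about 11 bits for opening a site, and the partner costs about four more. Those penalties affect which marginal sites get called, but they don't supply any bases to a partner seeded flat. To manufacture this result, they would have to produce the same crisp sequence on every restart, at corresponding positions across species, while producing nothing in the shuffles. That is very unlikely, and they give us no reason for a shift in just one clade.

Now let's draw the odd gene. Our HMM scores the motifs and their arrangement, with no preference for where the pair sits in the window. If both halves move together in three close relatives, one event in their common ancestor will do. An insertion of about 150 nt between the pair and our coordinate anchor would be ordinary for fly noncoding DNA.

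Could we instead be looking at a different site? The old pair might have decayed while another arose upstream, or a duplicate might now score better. That is possible, but replacing a two-part element takes more than a single indel, and we would expect different flanks or a remnant at the usual position. We could also have a bookkeeping offset if those three windows were cut from a differently annotated start. Neither would undermine the motif itself.

So our likeliest reading is the same conserved element, displaced by a lineage-specific indel. We'd first align that gene's region across all 12 species, anchored on the pair and its flanks, with the window boundaries marked. Homologous flanks plus about 150 extra bases toward the anchor would confirm it. Homologous flanks without extra sequence would point to annotation, while unrelated flanks and a decayed pair at the old position would point to turnover.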